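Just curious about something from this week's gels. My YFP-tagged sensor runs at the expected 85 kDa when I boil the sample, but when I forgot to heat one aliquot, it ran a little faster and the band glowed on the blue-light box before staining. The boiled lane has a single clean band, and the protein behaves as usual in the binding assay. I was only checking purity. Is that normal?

Yes, that's normal. The YFP barrel is stable enough to survive SDS at room temperature, so it stays folded and keeps fluorescing. Being compact and binding less SDS, it migrates differently from the fully unfolded chain, often a little faster. Boiling unfolds it, which removes the glow and gives the expected 85 kDa. With one clean boiled band and normal binding, your prep is fine.

The accident is also a handy way to spot your fusion in crude lysate without a western:

1. Mix the sample with ordinary SDS loading buffer and leave it unheated.
2. Run the gel cool, with a boiled lane alongside for size.
3. Image before fixing or staining, since acid and alcohol destroy the fluorescence.

A glowing band around 25 to 30 kDa would suggest YFP has been clipped off. For purity and molecular weight, keep using the boiled lane.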